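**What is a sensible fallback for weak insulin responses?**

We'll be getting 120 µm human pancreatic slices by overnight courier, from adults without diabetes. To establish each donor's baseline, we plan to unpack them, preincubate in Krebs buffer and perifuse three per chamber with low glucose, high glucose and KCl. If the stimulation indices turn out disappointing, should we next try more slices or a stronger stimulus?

**Best answer**

Look first at how little time separates the journey from the test. Living cells respond to physical upheaval, and can cope badly with a challenge that follows at once. Immunologists meet something similar in the membrane covering the mouse brain: its T cells reportedly survive stimulation worse just after enzymatic digestion, possibly because they are already stressed.

For you, the upheaval is slicing plus transport, and the challenge is glucose. Newly delivered slices respond about as poorly as newly cut ones, so you would underrate your donors however many you loaded.

I'd change the timing. The dip after cutting is temporary, though routine washout doesn't seem to lift it. Recovery after shipping is inferred, but probable. Culture the slices for about 24 hours, counted from arrival, before measuring baseline. Keep them well oxygenated on gas-permeable dishes at 30 °C, three at most in 1 mL, and replace the medium, with its protease inhibitors, every 8–12 hours.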